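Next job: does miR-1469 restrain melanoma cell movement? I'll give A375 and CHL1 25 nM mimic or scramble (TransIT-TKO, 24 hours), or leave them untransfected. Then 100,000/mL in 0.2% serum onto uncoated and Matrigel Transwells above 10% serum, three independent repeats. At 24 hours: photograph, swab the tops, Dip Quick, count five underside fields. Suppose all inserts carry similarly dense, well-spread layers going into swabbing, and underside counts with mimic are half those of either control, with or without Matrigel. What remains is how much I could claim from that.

Let's start with what we count: stained cells on the underside of a membrane. That number depends on how many living cells were available above and what fraction crossed. Scramble matching untransfected cells tells us that transfection itself has little effect on it.

Now suppose miR-1469 did nothing to movement and simply killed cells or stopped them attaching. To halve the count, it would need to remove about half of the working population. We would then expect sparser layers or many rounded cells in the photographs taken before swabbing. Instead, we have similarly dense, well-spread layers on the very inserts we count. Some death could go unnoticed, but hardly enough to explain a twofold difference.

Could slower division do it? Control cells would need nearly a whole extra doubling. The upper layers show no such gap, and cells arrive underneath throughout the 24 hours, so most have only part of that time to divide there. Proliferation could contribute a little, but is unlikely to account for the halving.

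Then we ask what Matrigel adds. A cell must both penetrate the matrix and migrate through a pore, so a movement defect alone lowers both counts. An additional defect in matrix penetration should give a larger proportional drop on coated inserts. We see the same halving on both, so reduced migration is enough to explain both results.

We can claim that the miR-1469 mimic at 25 nM reduces serum-directed Transwell migration and Matrigel invasion by about half in A375 and CHL1, with cell loss an unlikely explanation. That supports restraint of movement when miR-1469 is raised. It does not establish a separate effect on matrix degradation, or that endogenous miR-1469 normally does the same job.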